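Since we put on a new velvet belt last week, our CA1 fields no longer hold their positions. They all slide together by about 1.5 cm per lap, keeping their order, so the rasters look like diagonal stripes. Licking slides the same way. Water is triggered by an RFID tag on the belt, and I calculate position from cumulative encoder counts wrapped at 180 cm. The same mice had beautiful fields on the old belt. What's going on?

Your new belt almost certainly isn't 180 cm as measured by the encoder. Wrapping at the wrong length adds the same error every lap, so everything tied to the physical belt, including fields and licking, slides together in your coordinates. The fields are very likely stable, and last week's data should be recoverable.

If the stripes move toward later positions, the effective length is about 181.5 cm, and if they move earlier, it is about 178.5 cm. That is under 1%, easily explained by the cut, seam, tension or the way velvet rides on the wheel.

To confirm it, plot RFID trigger positions against lap number using your current calculation. The tag is fixed to the belt, so if it slides at the same rate as the fields, the error is in your position axis. The median encoder count between triggers gives your real lap length, and is more useful here than a tape measure.

To fix it, reset position at every RFID read and express it as the fraction of that lap's total counts. Simply replacing 180 with a better number would still let slip and stretch accumulate. Flag laps more than a few percent from the median, since a missed read gives a double-length lap and a repeated read gives a tiny one. If you didn't log the tag, valve openings will do, provided delivery doesn't depend on licking. Failing that, find the wrap length that makes the lick raster vertical in each session, which avoids tuning it on the neural data.

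Then rerun your place cell detection, because the smearing will have lowered spatial information and stability scores. If counts per lap vary erratically or fields still jitter together, the belt is probably slipping, so increase the tension and clean the wheel or add grip tape. New fabric can stretch as it beds in, so have your code report counts per lap after every session.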